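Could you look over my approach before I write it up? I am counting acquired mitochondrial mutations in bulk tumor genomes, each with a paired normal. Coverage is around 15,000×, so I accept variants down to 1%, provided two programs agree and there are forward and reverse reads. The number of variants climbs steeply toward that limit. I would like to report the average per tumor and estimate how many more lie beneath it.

Do not extrapolate that climb, because it may consist largely of systematic errors. These persist at any depth, mislead both programs, appear in both read directions, and can narrowly miss the cutoff in the normal. Here is what I would do.

1. Make a reference from your calls above 5% in the tumor and below 1% in the normal, dropping positions 513–525 and 3105–3109.
2. Plot its substitutions by strand and flanking bases. Heavy-strand C>T and light-strand T>C should dominate. Keep the control region apart, as its bias reverses.
3. Repeat for 3–5%, 2–3% and 1–2%. This is the deciding step. Growing transversions, particularly T>G, and fading strand asymmetry point to artifacts. A check for oxidative C>A alone would miss them.
4. Report your average above 5%, unless every bin you add matches the reference. Describe abnormal bins as unresolved.

You will lose some true mutations, so do not conclude that faint ones are rare. The evidence for 5% is limited, and your own plots may support a lower limit.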